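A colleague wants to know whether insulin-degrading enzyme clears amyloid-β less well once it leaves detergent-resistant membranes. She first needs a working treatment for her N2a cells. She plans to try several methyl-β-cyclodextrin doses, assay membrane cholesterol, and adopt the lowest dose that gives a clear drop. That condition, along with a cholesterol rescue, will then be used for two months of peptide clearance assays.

She should choose the dose by whether the enzyme moves. Her rule could discard a gentle, effective treatment: in N2a cells, displacement can occur with bulk cholesterol apparently intact and the phosphatidylcholine and sphingolipid shares reduced. Not every lab gets this result, so she needs her own pilot.

I would start with 5 mM for 30 minutes at 37°C without serum, beside matched vehicle. Additional treated dishes should get 30 more minutes with or without 1 mM water-soluble cholesterol. In three independent runs, every arm goes onto cold Triton X-100 sucrose gradients, with blots for buoyant and total enzyme and flotillin. She should also quantify cholesterol, phosphatidylcholine and sphingolipids per milligram of protein.

The profile limits what she can later say about clearance. Add-back can reverse displacement even when no cholesterol loss was detected, so rescue alone cannot identify the responsible lipid. If other lipids fall, or none does, her wording should be "cyclodextrin-sensitive".

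I recommend starting the clearance assays with the mildest dose that reproducibly displaces the enzyme.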